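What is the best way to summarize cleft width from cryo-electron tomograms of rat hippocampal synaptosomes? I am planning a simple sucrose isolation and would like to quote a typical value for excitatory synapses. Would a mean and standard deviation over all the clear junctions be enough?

Sort the junctions by whether the postsynaptic membrane is an open patch or a sealed compartment, then summarize each set. With at least one rat hippocampal isolation method, open clefts run about 30% wider than intact synapses in culture, while sealed clefts come close to them. An overall mean then depends on what mixture you happen to image. Check yours with about ten of each per preparation, using constant landmarks. Publish two means, and reserve the word "native" for a width that matches intact synapses measured your way.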